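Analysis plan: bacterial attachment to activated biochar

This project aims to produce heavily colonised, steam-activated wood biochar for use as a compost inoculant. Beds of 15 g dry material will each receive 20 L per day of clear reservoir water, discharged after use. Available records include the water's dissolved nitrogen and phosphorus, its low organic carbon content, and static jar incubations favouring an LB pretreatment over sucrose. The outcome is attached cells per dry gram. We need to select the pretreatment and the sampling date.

We will first total the minerals reaching each gram, using concentration × flow × time ÷ dry mass. Eight days provides about 10.7 L per gram. Meeting the approximate requirement of 1.2 mg nitrogen and 0.26 mg phosphorus for 10 mg substrate carbon therefore takes only about 0.11 mg/L nitrogen and 0.024 mg/L phosphorus.

If the water is near or above both values, sucrose will be the primary treatment. A large deficit will prompt an increase in flow. The jars will not decide the matter, because water that starves sugar-fed cells in a fixed volume can sustain them when constantly replaced. Retained sucrose may then outperform LB severalfold.

Each gram will be shaken with 50 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature, then rinsed. Uptake will be verified from dissolved organic carbon loss, since transfer of this approach to biochar is uncertain.

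Sucrose, LB and untreated beds will be compared by flow cytometry after uniform sonication. Day eight is the primary endpoint, with days four and sixteen bracketing the expected short-lived maximum.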